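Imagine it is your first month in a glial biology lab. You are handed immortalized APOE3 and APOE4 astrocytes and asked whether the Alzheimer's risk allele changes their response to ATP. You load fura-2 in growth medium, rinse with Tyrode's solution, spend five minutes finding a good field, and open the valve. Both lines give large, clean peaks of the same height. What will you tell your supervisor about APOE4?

I hope you will ask for another week, because you treated those cells while you were focusing. You took their serum away. APOE3 cells react within two to five minutes by boosting ATP-evoked calcium release and entry. APOE4 cells hardly react. In serum, expect their peaks to be more than double those of APOE3, but your rinse let APOE3 catch up.

So keep ten percent fetal bovine serum in the washes, the half hour of de-esterification, the perfusate, and the hundred micromolar ATP. Record at 37 degrees and pH 7.4. Then take serum away deliberately from other coverslips for five minutes, and give it back to some for five more. Compare the rise in the background-subtracted 340/380 ratio over at least three passages, asking whether the genotype effect depends on the bath.

You need that reversal, and a second serum lot, because our knowledge rests on one pair of lines. Lipoproteins are the suspects, since depleting them also hides the gap, but that is indirect evidence. And remember that serum is not brain fluid.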